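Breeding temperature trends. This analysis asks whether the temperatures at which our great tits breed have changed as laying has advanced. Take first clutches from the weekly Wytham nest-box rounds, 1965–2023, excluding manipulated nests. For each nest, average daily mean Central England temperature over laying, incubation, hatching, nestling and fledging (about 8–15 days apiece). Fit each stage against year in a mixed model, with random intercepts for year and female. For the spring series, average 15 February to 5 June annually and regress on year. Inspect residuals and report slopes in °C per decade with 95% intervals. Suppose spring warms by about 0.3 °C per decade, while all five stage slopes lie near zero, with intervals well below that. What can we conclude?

The spring window stays fixed in the calendar, so it measures how the climate has changed. The stage windows move with each nest, so they measure the combined effect of climate and the birds' timing. Spring temperatures climb by roughly 0.1 °C per day, which means that breeding about three days earlier each decade would offset 0.3 °C of warming.

Could the contrast arise just because one window spans 111 days and the others only 8–15? Averaging fewer days makes a mean noisier, but does not pull its slope against year towards zero. Short windows would matter if that noise left the estimates too imprecise to distinguish from the spring trend, and here all five intervals lie well below it.

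We can conclude that temperatures during breeding have stayed approximately stable from laying to fledging, while spring has warmed by about 1.7 °C over the study. By breeding earlier, the tits have kept to much the same thermal conditions.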